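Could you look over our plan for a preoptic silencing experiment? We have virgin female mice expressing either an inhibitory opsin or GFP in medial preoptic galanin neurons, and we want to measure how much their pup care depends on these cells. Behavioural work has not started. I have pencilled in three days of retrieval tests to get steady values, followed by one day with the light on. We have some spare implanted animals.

Remove those three opening days. Virgins learn parenting whenever they meet pups, and even one undisturbed encounter may make care resistant to a manipulation. You could then underestimate how much these cells matter. The evidence is thin and comes from activating perifornical Ucn3 neurons, so use your spare animals to pilot light-first against light-off-first.

For the main cohort, I would plan as follows.

1. Accustom females to the room and cable, keeping all pups away.
2. Give opsin and GFP mice identical ON, OFF, ON sessions on consecutive days.
3. Put two pups, one to four days old, opposite the home nest. Remove them five minutes after first snout contact, or at once if bitten.
4. Score retrievals, latency, nest time with pups and investigation bout length. Censor the latencies of non-retrievers.
5. Test the group-by-session interaction, looking for continued improvement in controls and a decline in opsin mice during session three.

Check locomotion, and compare the groups during OFF for carryover. This schedule cannot distinguish acute from cumulative effects of silencing.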